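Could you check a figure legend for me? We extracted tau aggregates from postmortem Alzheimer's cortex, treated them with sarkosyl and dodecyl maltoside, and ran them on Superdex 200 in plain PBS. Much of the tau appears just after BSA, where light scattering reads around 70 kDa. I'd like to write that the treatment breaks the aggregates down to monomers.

Your sample contains detergent, but your buffer doesn't. Under those conditions, large prions can elute near BSA, apparently sticking until released by micelles, which also dominate scattering. Late-disease, protease-resistant brain prions mostly span hundreds of kilodaltons to megadaltons, though small oligomers can predominate earlier or after in vitro amplification.

Labs' results vary, and tau needs its own test. Run load and peak on velocity gradients, including one with detergent, beside monomer and size standards. Match sample density to the gradient top. Write "monomers" only if your tau sediments like monomer.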